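An effect can come and go while we wait to measure it. Take mice that fall ill days after a dose of something that injures the heart. Blood markers of the injury can peak while the animals look well, then return to normal before illness, probably because leakage subsides and the markers clear quickly.

Or take monkey blood cells stimulated to make interferon. We detect it by blocking secretion and staining what accumulates inside. Sooty mangabey cells finish sooner than rhesus macaque cells, so a late block makes them look unresponsive. Either way, a late look turns something temporary into nothing at all.

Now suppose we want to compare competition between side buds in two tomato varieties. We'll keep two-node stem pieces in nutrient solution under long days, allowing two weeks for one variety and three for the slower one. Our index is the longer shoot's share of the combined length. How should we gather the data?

Again we start a response and allow it ample time to fade. The gap between the shoots is our blood marker, and the varieties, like the monkeys, may keep different schedules. Nothing clears from a shoot, but its neighbor can catch up. That happens in some Arabidopsis lines when the dominant branch stops, making strong competition look weak. In tomato it is only a suspicion, and we have no known early window to aim for.

So measure both buds every day, because similar final lengths indicate weak competition only if growth was simultaneous. Draw each piece's path on a plot of upper against lower length. Buds growing together should track the diagonal. Buds taking turns should run along an axis and then swing toward the diagonal. Count each kind in each variety, and rely on the final index only where those swings are absent.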